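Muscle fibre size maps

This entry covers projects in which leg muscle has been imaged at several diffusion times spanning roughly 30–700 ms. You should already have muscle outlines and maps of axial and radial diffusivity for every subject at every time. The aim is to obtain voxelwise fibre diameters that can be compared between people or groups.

1. Fit the random permeable barrier model to region-averaged radial diffusivity, leaving free diffusivity D0, time scale τ and density ζ unconstrained. Averaging suppresses the noise that destabilises voxel fits.
2. Divide D0 by mean axial diffusivity above 50 ms. Expect about 0.9, but recalibrate for new protocols or disease, since that figure lacks histological confirmation.
3. Set each subject's D0 to the cohort ratio times their axial mean. This matters most, because unscaled axial diffusivity probably runs high, reducing diameter and raising permeability.
4. Restrict τ around the regional results, typically 350–750 ms in healthy legs, because τ and ζ trade off.
5. Match voxels to 100 random dictionaries of 1,000 curves, with ζ spanning 0.1–3 and independent, data-matched noise. Take the median best match for stability. Diameter equals 2√(D0·τ)/ζ.
6. Vary D0 by ±10% to test sensitivity. If τ collects at its floor, suspect excessive D0. At its ceiling, suspect the opposite.
7. Check against regional fits and random parameter draws, because chance values also look realistic.
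8. Compare groups by diameter only, since permeability mainly reflects D0 and the τ limits.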